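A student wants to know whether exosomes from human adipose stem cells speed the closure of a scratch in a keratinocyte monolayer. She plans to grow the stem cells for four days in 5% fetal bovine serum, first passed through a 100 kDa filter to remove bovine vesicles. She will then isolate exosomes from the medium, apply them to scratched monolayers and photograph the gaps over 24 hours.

**Question 1. How will her serum preparation affect the harvest?**

It will give her poor stem cell growth and a reduced particle yield. The membrane retains protein as well as vesicles, so only about a tenth of the serum protein reaches the medium. The slow growth probably reflects a shortage of growth factors. A low particle count in the serum gives no warning of this. Nor is 10% filtered serum a dependable rescue: adipose cells can grow in it, but umbilical cord stem cells divide more slowly and lose some immunomodulatory activity despite normal viability and surface markers.

**Question 2. What should she prepare instead?**

She should precipitate the bovine particles with polyethylene glycol (PEG). For every 100 mL of serum, she adds 25 mL of 50% w/v PEG 6000. After a night at 4°C, she centrifuges the mixture at 1,500 × g for 30 minutes, sterile-filters the supernatant and supplements her medium with it at 5%. Particle removal is similar to that of the filter, at about 95%, but some four times as much protein remains. Adipose stem cells keep growing in this medium and yield bioactive vesicle preparations.

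**Question 3. Which checks decide whether she uses it for the scratch experiment?**

For each lot, she grows cells for four days in untreated, filtered and PEG-treated serum, allowing for the PEG medium containing just 4% original serum. She counts the cells and compares particles in each harvest with those in its cell-free counterpart. The medium also carries up to 0.5% PEG, so some scratches must receive PEG alone before she credits closure to exosomes.

If growth falls or PEG alters closure, she switches to serum diluted to 25% and ultracentrifuged for 18 hours at 120,000 × g. Otherwise, she collects her exosomes in PEG-treated serum, which has about a quarter of that alternative's background.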